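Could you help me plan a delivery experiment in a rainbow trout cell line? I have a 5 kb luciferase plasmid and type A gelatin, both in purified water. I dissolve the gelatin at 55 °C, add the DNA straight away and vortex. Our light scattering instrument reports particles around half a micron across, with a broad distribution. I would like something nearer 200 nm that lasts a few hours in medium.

Your most useful change is to let the gelatin cool before it meets the plasmid. Combining them at 55 °C can more than double the diameter and broadens the distribution, possibly because hot gelatin lacks the helices needed for tight packing.

Keep dissolving at 55 °C, but then bring both solutions to 37 °C. Add 100 µg/mL plasmid to an equal volume of gelatin and vortex at full speed for one minute. Try gelatin from 2 to 10 mg/mL, which covers mass ratios of 20:1 to 100:1. Measure size and zeta potential, and keep a tested ratio just off neutrality that gives 150–200 nm and a polydispersity index near 0.2. Neutral mixtures aggregate, even between two good ratios.

Once the particles exist, heat becomes useful. Give them four rounds of 30 minutes at 55 °C and 5 minutes at 0 °C to stabilize them without a crosslinker. Support for this step is limited, so count particles by nanoparticle tracking before and after four hours in your medium at your culture temperature.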